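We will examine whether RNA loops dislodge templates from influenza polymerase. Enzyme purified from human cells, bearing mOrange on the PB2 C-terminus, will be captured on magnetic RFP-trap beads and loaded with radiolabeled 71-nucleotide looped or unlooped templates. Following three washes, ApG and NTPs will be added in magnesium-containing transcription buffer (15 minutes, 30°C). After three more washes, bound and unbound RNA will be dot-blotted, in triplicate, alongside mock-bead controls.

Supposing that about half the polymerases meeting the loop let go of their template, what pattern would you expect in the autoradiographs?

The looped template should give a darker unbound spot and a correspondingly fainter bead spot than the unlooped template, consistently across the triplicates. The unlooped RNA should remain mostly on the beads, and mock beads should give little signal in either fraction.

The label is on the template, and the first washes remove RNA that the polymerase has not bound. Any template dropped during transcription then moves from the bead fraction to the unbound fraction, provided that the reaction supernatant is kept with the later washes. The total for each pair of spots should be conserved. Mock beads lose nearly all their RNA before the reaction begins.

If nearly every loaded polymerase reaches the loop, its bound and unbound spots will be roughly equal. Usually only some complexes initiate, so the shift will probably be smaller. For example, if 40% reach the loop, roughly 20% of the label will be released there, in addition to background dissociation. The readout to compare is therefore the unbound share of total signal for each template.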